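A protein's band on a blot can fade after a day in concentrated MG132, although this drug blocks protein disposal and ought to strengthen it. For unknown reasons, the introduced gene's mRNA falls. The general hazard is that a treatment can undermine something the readout needs.

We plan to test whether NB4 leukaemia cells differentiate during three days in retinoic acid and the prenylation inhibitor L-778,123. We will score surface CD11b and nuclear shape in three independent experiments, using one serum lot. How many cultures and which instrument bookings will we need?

These scores also rely on machinery exposed to the drug, and its failure would mimic failed differentiation in every replicate. In HL60 cells, continuous L-778,123 suppresses lobulation and surface CD11b, the latter probably through trafficking, while differentiation continues. The same false block is only a suspicion in NB4, so schedule a test.

1. Allow six cultures per experiment, eighteen altogether: untreated, inhibitor alone, and two each of retinoic acid with vehicle or inhibitor.
2. Wash one of each pair at 24 hours. If a pilot shows that this pulse cannot differentiate vehicle cells, restore retinoic acid to both.
3. Book Day 3 RT-qPCR, and judge differentiation by ITGAM, ITGB2 and JAML induction.
4. Book cytometry for confirmation. If NB4 behaves like HL60, washed cells should gain surface markers and respiratory burst without gaining lobes.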